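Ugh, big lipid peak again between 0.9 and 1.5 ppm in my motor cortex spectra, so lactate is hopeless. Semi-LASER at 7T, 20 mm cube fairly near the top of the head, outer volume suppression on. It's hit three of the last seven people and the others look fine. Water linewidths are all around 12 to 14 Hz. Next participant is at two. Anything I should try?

Try moving the voxel 3 to 5 mm deeper, away from the scalp. My best bet is scalp or marrow fat getting in, which would vary with each person's anatomy and placement. Your linewidths are fine, so I wouldn't spend time on the shim.

Before two, compare voxel positions in the three bad and four good cases, looking at the corner nearest the skull. The lipid voxel is displaced from the displayed box, often by several millimetres at 7T, particularly along the excitation direction. Set the transmit frequency near 2 ppm for the metabolite scan, and back on water for the reference. Rotate the voxel so its top face parallels the skull, leaving at least 5 mm of clearance from the inner table.

Next most likely is weak outer volume suppression, since transmit field varies considerably at 7T. Put a 20 to 30 mm band over the nearest scalp, a few millimetres clear of the voxel. Make sure it's positioned for the fat frequency, as the bands shift too, and calibrate power locally.

With the participant in, run 16 averages before committing. If lipid is still there, reverse the slice gradient polarity on the axis facing the scalp, if your sequence allows, or swap axes so an adiabatic pair selects that direction. A big change points to displacement. If the lipid instead varies in phase between shots, suspect unwanted echoes, and use stronger crushers and the full phase cycle. If it appears partway through, suspect movement, so repeat the localiser and add padding. Save individual transients so you can drop bad ones in complete phase cycles.

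Should that fail, trim the voxel to 15 mm in depth, accepting a quarter less signal, or add a scan at TE 144 ms. Lipid is much weaker there and lactate appears as an inverted doublet at 1.3 ppm. Keep your usual TE as well, so this person stays comparable with the first seven.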